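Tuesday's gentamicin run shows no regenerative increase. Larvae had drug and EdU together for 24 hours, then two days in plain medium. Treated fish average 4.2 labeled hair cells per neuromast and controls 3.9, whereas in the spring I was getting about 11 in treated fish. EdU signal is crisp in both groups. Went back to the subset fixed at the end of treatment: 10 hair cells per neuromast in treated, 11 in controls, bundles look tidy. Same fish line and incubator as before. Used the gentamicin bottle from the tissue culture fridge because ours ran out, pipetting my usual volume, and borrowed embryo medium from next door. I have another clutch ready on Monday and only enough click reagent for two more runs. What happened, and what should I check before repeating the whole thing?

The gentamicin didn't kill the hair cells (10 versus 11, with tidy bundles), so there was nothing to regenerate. Your EdU is working.

Most likely the borrowed stock is weaker. Tissue culture gentamicin commonly comes at 10 or 50 mg/mL, so compare labels and recalculate your volume. Next, compare medium recipes, because higher calcium or magnesium protects hair cells. Degraded drug is less likely.

Before spending click reagent, treat spare larvae for 24 hours at your spring concentration in both your medium and theirs, with untreated controls. Score with DASPEI or FM1-43, looking for at least 80% loss. If only your medium works, theirs is protective. If neither does, buy fresh gentamicin.

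On Monday, use your own medium and confirm killing in a few larvae at washout before continuing.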